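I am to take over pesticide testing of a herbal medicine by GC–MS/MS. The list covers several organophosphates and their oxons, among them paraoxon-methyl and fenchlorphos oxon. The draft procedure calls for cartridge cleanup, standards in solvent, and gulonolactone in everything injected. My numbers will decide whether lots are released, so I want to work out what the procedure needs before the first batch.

I should compare spiked extract with spiked solvent before trusting the calibration. It is tempting to assume that matrix only boosts oxons and that the protectant levels things out, leaving any error on the safe side. But in Daikenchuto, cleaned on C18 and aminopropyl with 0.1% gulonolactone, these two come out at around half of what is there. Repeatability, retention and ion ratios give no warning. For any other product or cleanup, I have to find out directly.

First I'll prepare blank extract all the way through cleanup and keep some unspiked. I'll spike the rest, and a portion of solvent, at the residue limit, with the usual protectant in both. They will stand as long as real samples do, and then I'll inject them in turn until I have three of each. After subtracting the unspiked signal, I'll express the mean extract response as a percentage of the solvent mean. That tells me whether there is bias, though not why.

Anything under 70% loses its solvent calibration. Anything at 70–120%, with relative standard deviation no higher than 20%, keeps it only if material spiked before extraction also meets those figures against fresh standards. Other results I'll investigate.

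For low readers, I'll start with standards prepared in blank extract, or standard addition, letting standards and samples stand equally long. Whether either cures this loss remains to be shown, so I'll hold independent pre-extraction spikes to the same criteria over my whole reporting range. The bottom matters, since matrix-matched linearity can fail near a tenth of the limit.

I could also test injection without gulonolactone, but I would have to revalidate every analyte. Switching to primary secondary amine cleanup is no shortcut, because in Daikenchuto it leaves both oxons low even without protectant.

A good parent result cannot rescue a sum with a bad oxon result. I'll keep solvent standards for whatever passes and requantify the rest by a verified method before signing off any lot.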